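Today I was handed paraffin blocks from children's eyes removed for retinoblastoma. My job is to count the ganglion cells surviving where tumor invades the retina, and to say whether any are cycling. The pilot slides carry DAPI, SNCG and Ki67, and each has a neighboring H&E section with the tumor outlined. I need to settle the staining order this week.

I should add a cone-lineage antibody to every slide I count. Cone-like tumor cells may carry SNCG, making invasion look like surviving, dividing neurons, and the H&E outline cannot classify intermingled cells. I will try CRX, since RXRγ labels some real ganglion cells, and check it on tumor and uninvolved retina. Only SNCG+CRX− cells will enter my neuron count and its Ki67 fraction. The evidence in patients rests on transcripts, so I will measure the overlap myself, dividing SNCG+CRX+ cells by all SNCG+ cells.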